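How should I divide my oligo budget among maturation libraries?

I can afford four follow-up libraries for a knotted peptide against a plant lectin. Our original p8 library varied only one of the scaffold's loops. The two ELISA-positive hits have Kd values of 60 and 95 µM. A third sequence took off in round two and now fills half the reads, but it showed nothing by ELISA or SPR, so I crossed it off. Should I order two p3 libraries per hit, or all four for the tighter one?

Either order could omit your best parent. Multivalent selection can enrich binding below both assays' limits, and moving straight to p3 can lose weak binders.

Keep the dominant sequence beside the 60 µM hit. Test competition with that peptide, then pan a pool of single-position NNK variants covering every non-cysteine residue. Such rescues have limited evidence, so drop the clone if recovery and preferences are unchanged without lectin. Spend the remaining budget randomizing untouched loops separately on p8, with the original loop fixed. Move to p3 after improvement.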